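Why might waiting a week make an effective drug look inactive? In dividing T cells infected with an HIV reporter, integrated copies dwindle, probably because cells expressing them are outgrown. A drug that reduces integration but also silences the remaining copies protects those from loss, so late counts can erase its effect. The general point is that a late sample overrepresents whichever cells bore the least cost.

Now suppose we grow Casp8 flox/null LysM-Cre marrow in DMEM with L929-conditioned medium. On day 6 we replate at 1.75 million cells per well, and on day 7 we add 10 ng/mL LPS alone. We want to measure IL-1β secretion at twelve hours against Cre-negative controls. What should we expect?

Again we impose a cost and sample only after prolonged growth, letting the unaffected gain ground. Progenitors losing their single working allele may die early, dropping out like the expressing T cells. Those escaping Cre persist. Truly deficient macrophages are known to secrete IL-1β without added ATP, but our wells may release almost none, and we would wrongly dismiss that phenotype.

Harvesting earlier helps with T cells, but macrophages need time to differentiate. Instead, start with flox/flox LysM-Cre marrow, where complete loss may come late enough to tolerate, and supply 100 ng/mL recombinant M-CSF. You can obtain deficient cells this way without inhibiting necroptosis. Findings differ across laboratories, so establish deletion by PCR and immunoblot, and measure LDH release alongside IL-1β, because deficient cultures die more readily.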